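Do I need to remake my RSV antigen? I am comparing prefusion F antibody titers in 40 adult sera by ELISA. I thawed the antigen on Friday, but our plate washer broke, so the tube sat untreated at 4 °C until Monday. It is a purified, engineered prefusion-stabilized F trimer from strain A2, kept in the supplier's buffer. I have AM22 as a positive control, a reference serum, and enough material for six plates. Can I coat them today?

**Best answer:** Yes, coat them today. A weekend in the refrigerator would be a serious problem if your antigen were unfixed A2 virus. The native F on those particles refolds spontaneously and irreversibly, leaving almost no prefusion form after about three days at 4 °C, and sonicated stocks can start with very little. Such virus has to be harvested gently and used that day, or fixed while fresh at an intermediate formaldehyde concentration.

Your tube contains a protein engineered to resist that refolding, so the timescale for virions does not apply. You have no reason to fix it or to change its buffer.

Coat at your usual concentration, block, and add serial dilutions of the sera. Put the reference serum, AM22 and blank wells on every plate, and apply your normal acceptance limits. Then subtract the blanks, fit the dilution curves and report titers relative to the reference serum. For any remaining protein, follow the supplier's storage instructions, as you would with any other purified reagent.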